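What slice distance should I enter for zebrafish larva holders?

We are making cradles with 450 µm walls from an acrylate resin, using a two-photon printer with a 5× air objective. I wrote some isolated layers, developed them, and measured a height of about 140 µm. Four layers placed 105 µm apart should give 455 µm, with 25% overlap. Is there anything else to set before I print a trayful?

Best answer: Your sum describes where the light goes, but the walls also have to get through the developer. With this sort of objective, the spacing that holds together can be roughly five times smaller than an isolated layer suggests. At 105 µm you could see complete walls after writing and find squat, twisted remnants or bare glass after washing. The likely reason is that each long voxel is well crosslinked only in its middle, leaving your overlap made of fragile material.

I would expect something nearer 30 µm. That is only a place to look, because the factor comes from a single resin and lens, and the explanation has not been directly verified. Here is how to get your own number.

First, use your isolated layers to establish which powers and speeds withstand washing.

Next, at those exposures, lay out blocks measuring 100 × 100 × 450 µm. Try slice distances from 10 to 110 µm in 10 µm increments, crossed with a few powers and several speeds. Keep the 10 µm end, since you want to reach below a tenth of what the layer height suggests. Use the hatch spacing and glass preparation intended for the cradles.

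Develop the array exactly as you will the tray, then obtain side views, for instance by two-photon fluorescence. Note which blocks remain and whether they are straight. Graph measured height divided by intended height against slice distance.

Where blocks are low, misshapen or gone despite an exposure that isolated layers tolerate, bring the slices closer. Resist adding power or slowing the scan. More power may just give you a taller damaged block. If a sound block overshoots its height, suspect overcuring, which very close slices can also cause.

Take the largest distance that dependably yields sound blocks near 450 µm. You will have many more layers than you planned, so increase scan speed to offset them, staying within exposures that survive.

Finally, image one cradle before and after development to confirm that it holds its shape, and then fill the tray.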